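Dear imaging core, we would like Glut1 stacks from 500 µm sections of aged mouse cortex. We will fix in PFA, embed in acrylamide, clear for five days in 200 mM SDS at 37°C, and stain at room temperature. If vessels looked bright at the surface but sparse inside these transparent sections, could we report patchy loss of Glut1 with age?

Not yet. Your preparation relies on a generous exposure, and processing pushed past its optimum can return less. Chemical tagging of ketones in river organic matter does this: for reasons unknown, excess reagent gives nearly as little product as too little reagent.

Here the possible excess is time in SDS, which could make you read missing stain as missing protein. Bright surfaces would not exclude it.

Such sections can stain best after one to two days, losing depth by the third, probably through damaged epitopes. Experience differs among labs, so please send young and aged sections cleared for one, two, three and five days, then stained for 18–24 hours. We will compare Glut1 brightness and half-signal depth, and choose the duration from those instead of transparency.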